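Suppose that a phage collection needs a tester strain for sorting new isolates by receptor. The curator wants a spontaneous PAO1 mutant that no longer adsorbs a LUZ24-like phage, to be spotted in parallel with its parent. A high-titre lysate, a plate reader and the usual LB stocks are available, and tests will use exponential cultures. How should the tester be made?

Both making and using the tester depend on a contrast between cells with and without a receptor. Such a contrast fades in any environment where normal cells hardly display it. Exponential PAO1 in LB has little surface Psl, this phage's receptor, which probably accounts for its poor killing there. A survivor might be unchanged, and new Psl-dependent phages might be misfiled.

The medium can thus govern whether a true tester is obtainable. As published experience is inconsistent, begin by looking for clearing of the parent. Grow 10⁵ CFU/mL for 24 hours, with and without phage at MOI 1, in LB and in MOPS with 20 mM acetate, calcium and iron. In the medium that clears, probably acetate, expose 10⁴–10⁵ cells per well to 10⁸ PFU for 36–48 hours. Keep that medium for precultures, three streakings, adsorption checks and the later spot tests.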